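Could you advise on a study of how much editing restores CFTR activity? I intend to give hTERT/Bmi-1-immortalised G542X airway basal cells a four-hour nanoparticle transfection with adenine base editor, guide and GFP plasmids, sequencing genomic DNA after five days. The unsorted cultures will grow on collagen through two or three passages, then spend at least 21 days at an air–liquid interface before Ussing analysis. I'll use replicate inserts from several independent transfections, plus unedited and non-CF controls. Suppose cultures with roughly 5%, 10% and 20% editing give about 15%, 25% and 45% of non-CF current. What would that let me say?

Your Ussing measurement responds to net ion transport across the whole insert. Taking the current as the forskolin-stimulated, CFTR-inhibitor-sensitive component, other channels should contribute little. Residual readthrough of G542X would appear in your unedited controls too. If editing restored nothing, all three groups would sit at that low baseline, with no reason to rise in order of editing.

The main question is whether day-five editing still describes the cultures weeks later. Edited cells could be lost through transfection stress or gain a growth advantage. For enrichment alone to explain why current exceeds the editing percentage, they would need to become roughly two to three times as common. The edit is heritable, the plasmids dilute away, and CFTR correction is unlikely to give basal cells that much advantage over two or three passages. Modest drift would change the slope without changing the conclusion, and loss would mean that the remaining edited cells were achieving even more. Sequencing the inserts after recording would cheaply pin this down.

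You should also keep alleles and cells distinct. In a homozygous line, 20% edited alleles could mean that 20% to 40% of cells carry an edit, and one working copy can support substantial transport. Coupling between neighbouring cells can further increase a corrected cell's contribution, so the size of your currents is plausible without any artefact.

You could say that editing restores CFTR-dependent current in a graded way, and that modest editing gives disproportionately large recovery, reaching nearly half the non-CF level at about 20% editing. Across your range, each additional percentage point of editing adds about two points of non-CF current. Report the editing as day-five allele frequency and show the unedited baseline alongside it. I wouldn't extend the line to predict full rescue, since the response should eventually saturate, or treat these percentages as clinical thresholds.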